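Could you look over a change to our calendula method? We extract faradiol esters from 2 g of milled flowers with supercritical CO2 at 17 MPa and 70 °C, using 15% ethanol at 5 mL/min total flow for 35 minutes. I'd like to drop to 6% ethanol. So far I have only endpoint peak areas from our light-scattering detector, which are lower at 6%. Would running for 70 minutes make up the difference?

Most people would hold the extractable amount fixed, fit a slower rate and solve for time. That can badly overpredict recovery, because less ethanol may lower the plateau itself.

Run both settings for at least 70 minutes, changing vials at 10, 20, 35, 50 and 70. Calibrate the detector first, since its nonlinearity can exaggerate your gap and understate late fractions. Plot cumulative mass per gram against F = flow × time / flower mass, then fit Y = A × (1 − exp(−kF)) with separate A and k for each setting.

The deciding number is the 6% run's own gain between 35 and 70 minutes. Multiply your calibrated 35-minute yield ratio by it. If that curve has flattened, expect a factor near 1.1. Labs disagree here, and some weaker runs nearly catch up, so let your late vials decide.

Check a low plateau by re-extracting the residue at 15%. If more esters emerge, vary ethanol, temperature and pressure together. At low ethanol, cooling or raising the pressure may help more than waiting.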